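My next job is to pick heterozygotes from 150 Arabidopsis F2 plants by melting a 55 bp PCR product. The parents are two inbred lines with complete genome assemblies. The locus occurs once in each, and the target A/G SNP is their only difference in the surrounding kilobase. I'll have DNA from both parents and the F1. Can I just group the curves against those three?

Yes. Hard-to-call heterozygote curves, as seen in pummelo, can arise when a plant is also heterozygous somewhere under a primer, 5' end included. Your parents match at every flanking base of a single-copy locus, so that concern doesn't apply.

Design primers as usual and put both parents, the F1 and a water blank on each plate. Normalise the curves, check that the controls separate, and assign each plant to its matching control. Repeat any weak or stray wells, then keep the plants that melt like the F1.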